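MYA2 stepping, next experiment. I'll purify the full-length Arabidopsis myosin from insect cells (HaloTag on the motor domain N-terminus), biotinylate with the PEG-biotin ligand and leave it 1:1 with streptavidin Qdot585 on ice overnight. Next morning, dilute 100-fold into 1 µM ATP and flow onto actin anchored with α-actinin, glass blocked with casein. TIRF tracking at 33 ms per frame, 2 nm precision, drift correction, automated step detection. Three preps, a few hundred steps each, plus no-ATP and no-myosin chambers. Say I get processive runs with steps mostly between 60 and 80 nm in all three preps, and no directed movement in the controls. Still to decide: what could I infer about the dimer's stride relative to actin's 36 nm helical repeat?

Let's start with where the dot sits. It is on a motor domain, so we are following a head. In hand-over-hand walking, that head stays put while its partner steps, then swings forward by twice the dimer's advance. A 36 nm advance therefore predicts jumps of about 72 nm.

Could we be merging two 36 nm steps? At 1 µM ATP, with binding at very roughly one to a few per second, each wait lasts several hundred milliseconds or more, against 33 ms frames. We would miss perhaps a tenth of the dwells, far too few to make doubled steps the main peak. Our 2 nm precision is ample, and such sparse motors should barely deplete the ATP.

Next we have two tags per dimer and several streptavidins per dot, so overnight incubation could attach both heads to one dot, or load several motors. Those complexes would tend to stall or give smaller, irregular displacements, around 36 nm or less. They may cost us usable runs, but they would not readily produce a dominant 60 to 80 nm population.

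What about the dot's bulk? It is roughly 20 nm across, but it diffuses over a step's distance in a fraction of a millisecond, thousands of times faster than the ATP wait. Drag is negligible. Steric hindrance could affect speed or run length, but to mislead us it would have to redirect most landings by several actin subunits while preserving processivity. That is unlikely with a flexible linker and steps at the expected spacing.

We can infer that the labelled head moves about 70 nm and the dimer advances about 35 nm per step, roughly 30 to 40 nm across the distribution. That matches actin's 36 nm repeat and supports hand-over-hand walking, although it does not establish an exact match or exclude gentle spiralling around the filament.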